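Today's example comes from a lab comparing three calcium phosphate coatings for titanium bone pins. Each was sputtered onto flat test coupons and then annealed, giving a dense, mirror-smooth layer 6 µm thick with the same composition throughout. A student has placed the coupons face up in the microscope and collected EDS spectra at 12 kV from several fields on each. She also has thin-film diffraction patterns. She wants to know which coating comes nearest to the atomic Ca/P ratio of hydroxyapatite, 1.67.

Let us ask what her beam actually samples. Readings from above can mislead when a coating is rough or thinly layered, as anodized coatings often are. The signal may then include an inner layer of different composition, and rough features may absorb extra phosphorus X-rays. That is when we would polish a cross-section and analyze just the outer part.

Her coatings, however, are smooth, uniform and 6 µm thick. At 12 kV, the beam reaches only about 1 to 1.5 µm into dense apatite, so it stays within one material beneath a flat surface. Cutting would simply expose another flat surface of that material.

She should therefore use the spectra she has. For each field, she divides calcium atomic percent by phosphorus atomic percent. She averages the fields on each coupon, reports the mean and spread for each coating, and ranks the coatings by distance from 1.67, treating differences within the scatter as unresolved. Finally, she consults her diffraction patterns, because a mixture of phases can also give the right ratio.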